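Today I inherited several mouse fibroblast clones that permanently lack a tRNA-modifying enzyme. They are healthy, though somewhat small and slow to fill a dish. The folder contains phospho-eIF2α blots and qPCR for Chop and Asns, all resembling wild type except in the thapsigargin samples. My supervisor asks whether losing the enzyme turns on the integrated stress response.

I should measure ATF4 translation by flow cytometry, using red fluorescence controlled by ATF4's upstream open reading frames and GFP from a second, identical promoter. Cells adapted to weak stress can look normal on blots and qPCR, and a large thapsigargin response doesn't establish sensitivity to a small one.

My score will be median per-cell red/GFP divided by the same day's value for vehicle-treated wild type. Activation requires scores above 1 across clones and days, brought back toward 1 by both ISRIB and enzyme re-expression. I'll also inspect each color, because dimmer GFP alone inflates the score.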